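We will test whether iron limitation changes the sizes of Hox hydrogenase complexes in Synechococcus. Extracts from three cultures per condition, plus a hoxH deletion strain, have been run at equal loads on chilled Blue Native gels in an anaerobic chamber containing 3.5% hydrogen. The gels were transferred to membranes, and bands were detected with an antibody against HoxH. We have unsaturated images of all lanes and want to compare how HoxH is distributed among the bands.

Chamber gas becomes a concern when bands are revealed by hydrogenase activity. A few percent hydrogen can then leave some complexes unstained, and an inventory calls for staining in a sealed vessel under 100% hydrogen. Our bands were detected by antibody binding, which requires neither hydrogen turnover nor reactivation of the enzyme. That concern does not apply, and we will analyze the existing blots in the usual way.

We will exclude any band that also appears in the deletion lane and estimate apparent masses from the native markers. After subtracting local background, we will divide each band's intensity by the total specific HoxH signal in its lane. We will compare these fractions between conditions, treating each culture as one replicate and showing all individual values.

A consistent movement of signal toward smaller species will be reported as a change in the distribution of HoxH complexes. Compositions inferred from mass will remain provisional, and we will note that some subcomplexes can form during electrophoresis. Our conclusions will concern size and relative signal, with no claim about which forms are active.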